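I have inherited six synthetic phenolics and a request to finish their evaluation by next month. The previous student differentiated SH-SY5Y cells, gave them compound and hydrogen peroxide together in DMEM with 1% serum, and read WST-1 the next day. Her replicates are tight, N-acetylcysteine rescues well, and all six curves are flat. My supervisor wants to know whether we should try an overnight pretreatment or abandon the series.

Both options assume that her medium lets protection show, and DMEM with 1% serum can hide it. Carnosic acid can look inactive there yet protect in Neurobasal with no pretreatment. N-acetylcysteine rescues in either, so her control cannot reassure me. I need to vary the medium first.

I will differentiate for six days with 10 µM retinoic acid. The day before dosing, one set goes into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Its partner gets high-glucose DMEM with 1% serum. If cells run short, Neurobasal takes priority.

Each set needs its own peroxide curve, since a dose costing a third of viability in DMEM may cost about two thirds in Neurobasal. Heavier damage leaves more room for rescue, so I will include doses that match the injury. I also need compound-only toxicity curves in both media, repeated if we ever use undifferentiated cells.

Then I will add compounds and peroxide together for 24 hours, keeping concentration steps small so that I do not skip a narrow window. Every plate gets 1 mM N-acetylcysteine and 5 µM carnosic acid, my medium-sensitive reference.

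I will read WST-1 and LDH, with cell-free wells to catch interference. Within each medium, percent protection is 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). I want confidence intervals and a compound-by-medium interaction test, because significance on just one side does not establish a difference.

If carnosic acid fails in Neurobasal, I will check its stock and the injury level before believing other negatives. For now, her result reads "no protection detected in this medium at this injury level."

I should promise little. This rests on one compound in one laboratory, the cause is unknown, and our six may fail in both media. Any rescue would apply only to these cells, that medium and peroxide.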